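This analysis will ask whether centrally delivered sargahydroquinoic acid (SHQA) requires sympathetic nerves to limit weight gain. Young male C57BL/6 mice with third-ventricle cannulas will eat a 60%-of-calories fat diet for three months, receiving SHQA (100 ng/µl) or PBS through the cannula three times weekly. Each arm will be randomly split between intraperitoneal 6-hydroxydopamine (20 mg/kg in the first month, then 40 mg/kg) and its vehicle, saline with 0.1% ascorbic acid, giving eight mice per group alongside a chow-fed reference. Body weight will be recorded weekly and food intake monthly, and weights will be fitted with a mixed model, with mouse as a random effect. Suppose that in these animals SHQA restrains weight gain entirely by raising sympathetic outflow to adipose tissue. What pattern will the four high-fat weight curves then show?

Let's follow a mouse after its 6-hydroxydopamine injection. The drug enters sympathetic terminals, releases noradrenaline and destroys the endings over hours to days. It barely crosses the blood-brain barrier, so SHQA can still act centrally, but the message no longer reaches the fat.

Could the mouse feel so ill that it never becomes obese, leaving SHQA nothing to reduce? We might see a brief dip in eating after dosing, but erasing three months of gain on a 60% fat diet would take a sustained deficit. The central feeding circuits and adrenal medulla are largely spared, and losing sympathetic drive to fat tends to favour storage. That makes a floor effect unlikely, and the PBS plus 6-hydroxydopamine group, compared with chow, would reveal one.

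Is the mouse still denervated late in the study? Terminals regrow over weeks, so widely spaced injections could let some SHQA effect return. Continued dosing with the increase to 40 mg/kg should limit that, and adipose tyrosine hydroxylase or noradrenaline at the end would confirm it.

So we expect three high curves and one low one. PBS plus vehicle mice become obese, while SHQA plus vehicle mice gain less and diverge toward the chow reference. Both 6-hydroxydopamine groups gain substantially and track each other, near the obese controls, though possibly with a modest shared offset. In the mixed model, we look for the SHQA by 6-hydroxydopamine by time interaction, with SHQA slowing gain only when the nerves are intact.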